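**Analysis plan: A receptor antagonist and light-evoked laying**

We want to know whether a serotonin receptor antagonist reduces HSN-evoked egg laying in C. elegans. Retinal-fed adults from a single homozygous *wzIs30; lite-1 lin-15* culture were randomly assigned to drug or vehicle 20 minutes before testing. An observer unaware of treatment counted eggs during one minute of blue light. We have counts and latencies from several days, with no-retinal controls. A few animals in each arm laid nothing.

A hasty report would count every silent animal in the drug arm as a successful block, although some vehicle animals also laid nothing. The effect must be estimated from the difference between arms.

Homozygous *wzIs30* can disrupt HSN development. That biases comparisons when one genotype is more susceptible than another, and it is then necessary to assay heterozygous cross progeny and inspect each genotype's neurons. Here, one culture was randomized in adulthood, after the HSNs had developed. Treatment could not have influenced that development, and any abnormal animals were allocated by chance. We will therefore use the existing data without new crosses.

We will estimate the drug-minus-vehicle difference in mean eggs per animal, with a 95% confidence interval and assay day as a blocking factor. All randomized animals will remain in the analysis, including those with zero counts. We will also report the fraction of nonresponders and latency, censored at 60 seconds. No-retinal controls will show whether laying depends on channel activation. A clear reduction will be read as an acute drug effect on evoked laying.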